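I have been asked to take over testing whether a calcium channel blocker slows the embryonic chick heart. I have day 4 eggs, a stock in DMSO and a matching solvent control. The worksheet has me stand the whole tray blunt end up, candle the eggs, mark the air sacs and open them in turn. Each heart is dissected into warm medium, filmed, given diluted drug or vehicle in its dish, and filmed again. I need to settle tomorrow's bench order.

Day 4 eggs and DMSO make me think about time upright. If I were putting solvent into the air sac, I would seal each egg and turn it sideways immediately, since minutes of standing are said to cost embryos, probably through contact with concentrated DMSO. Here, though, the drug goes into the dish after dissection. No egg ever contains solvent, so that exposure cannot happen while the tray waits. I will candle and mark them as a batch, keep them warm, and follow the worksheet as written.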